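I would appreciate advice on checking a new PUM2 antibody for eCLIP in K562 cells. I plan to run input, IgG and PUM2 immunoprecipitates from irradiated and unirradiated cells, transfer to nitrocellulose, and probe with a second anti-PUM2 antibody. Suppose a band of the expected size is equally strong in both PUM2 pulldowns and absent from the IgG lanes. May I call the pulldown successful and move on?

Yes, that would be a successful pulldown. Signal without UV needs a closer look when you are imaging labelled RNA. In that assay, K562 immunoprecipitates give a background on some nitrocellulose, commonly about a tenth of the crosslinked signal. Your blot is probed with an antibody and reports PUM2 protein, which needs no crosslinking to be captured. Similar bands in the two samples are exactly what you should expect.

Read it as you would any immunoprecipitation western. Check that the band lines up with PUM2 in the input and lies well away from the antibody heavy chain at about 50 kDa. The empty IgG lanes show that recovery depends on your PUM2 antibody.

To estimate recovery, use an unsaturated exposure and divide each band's intensity by the fraction of that sample loaded. Then divide the corrected pulldown value by the corrected input value.

This result gives you no reason to change the membrane or the UV dose. Record the antibody lot and amount, and continue to the RNA steps with those conditions.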